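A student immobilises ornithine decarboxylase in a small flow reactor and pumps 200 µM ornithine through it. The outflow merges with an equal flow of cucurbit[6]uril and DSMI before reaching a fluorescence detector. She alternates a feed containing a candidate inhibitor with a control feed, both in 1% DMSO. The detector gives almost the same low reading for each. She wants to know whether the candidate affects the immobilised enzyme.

A hasty report would call the candidate inactive, although this detector could barely reveal even complete inhibition.

Question 1. Why are both readings low despite the matched feeds?

Answer. Equal mixing leaves 0.5% DMSO, which competes with DSMI for the host. The surviving signal fraction is approximately 1/(1 + DMSO%/0.056), or one tenth. Little bound dye remains for putrescine to release in either stream.

Question 2. What should she change?

Answer. She should lower DMSO at the detector to about 0.005% or less. She can dissolve the candidate in water, or collect timed fractions before the mixer and dilute them at least 200-fold (1/0.005) into reporter for prompt reading. Putrescine will then be 1 µM at most, so standards with the same ornithine and solvent must confirm detectability.

Question 3. When can she interpret brightness as inhibition?

Answer. She first needs her own DMSO titration, because evidence for the threshold is limited. With the reactor bypassed, diluted control and candidate feeds should be nearly as bright as solvent-free feed and dim similarly with added putrescine. The enzyme's solvent tolerance needs a separate check.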